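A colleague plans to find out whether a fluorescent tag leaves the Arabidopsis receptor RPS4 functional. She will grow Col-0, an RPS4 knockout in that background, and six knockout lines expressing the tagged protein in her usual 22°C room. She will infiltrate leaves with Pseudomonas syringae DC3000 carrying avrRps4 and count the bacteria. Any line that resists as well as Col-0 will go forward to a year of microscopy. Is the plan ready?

It is not, because a dead fusion protein could pass. At 22°C the knockout already resists like Col-0, partly because another resistance gene, SNC1, covers for it. At 24°C it is fully susceptible while Col-0 still resists, so there is something to rescue. Labs differ on this result, and it is not established for every knockout allele, so she must check her parent line first.

She should grow and infect Col-0 and the untransformed knockout at both temperatures, using avrRps4 and empty-vector bacteria. Protection is the empty-vector log count minus the avrRps4 log count. Humidity and light should match, and a repeat with the chambers swapped will separate temperature from chamber effects. She should not simply turn the heat well up, since Col-0 itself loses this resistance at 28°C.

If the parent stays fully protected at both temperatures, this assay cannot validate her tag. If it loses protection at 24°C, she should test all six lines there and take forward only those that restore protection to the wild-type level.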